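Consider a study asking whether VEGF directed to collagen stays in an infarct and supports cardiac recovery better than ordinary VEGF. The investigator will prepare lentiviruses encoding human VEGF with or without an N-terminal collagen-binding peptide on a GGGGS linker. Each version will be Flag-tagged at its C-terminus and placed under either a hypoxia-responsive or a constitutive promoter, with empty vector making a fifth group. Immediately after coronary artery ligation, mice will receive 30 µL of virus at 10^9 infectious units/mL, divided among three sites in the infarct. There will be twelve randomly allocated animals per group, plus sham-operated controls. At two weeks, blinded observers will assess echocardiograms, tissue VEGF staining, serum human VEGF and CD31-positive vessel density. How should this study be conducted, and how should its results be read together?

I first ask what would look like retention if there were no collagen binding at all. Staining detects VEGF inside transduced cells as well as on matrix, and it may also detect endogenous mouse VEGF. A poorly secreted fusion would therefore give strong staining and low serum levels, exactly the hoped-for pattern. That is a serious risk if the peptide precedes the signal sequence, but a small one if it follows the cleavage site.

Could the peptide alter VEGF's activity? It would need to shift potency enough to change vessel growth. A short peptide on a flexible linker at the mobile N-terminus, outside the receptor-binding core, is unlikely to do that, and both versions share the Flag tag.

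I would run the five groups and shams as planned, placing the peptide after the signal sequence and first confirming comparable secretion, VEGFR2 activation and immunoassay detection, along with collagen binding. I'd inject viable tissue at the infarct margin, measure transgene RNA, and co-stain collagen and Flag using a non-mouse antibody, with empty vector defining background.

I'd then compare the two proteins within each promoter. More extracellular, collagen-associated Flag and less serum human VEGF at similar expression would indicate retention, although undetectable serum levels in both groups would be uninformative. Greater CD31 density and better ejection fraction alongside that pattern would support better recovery through targeting. Retention without functional gain would show localisation only, while equal improvement over empty vector would show a benefit of VEGF with no added advantage from targeting.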